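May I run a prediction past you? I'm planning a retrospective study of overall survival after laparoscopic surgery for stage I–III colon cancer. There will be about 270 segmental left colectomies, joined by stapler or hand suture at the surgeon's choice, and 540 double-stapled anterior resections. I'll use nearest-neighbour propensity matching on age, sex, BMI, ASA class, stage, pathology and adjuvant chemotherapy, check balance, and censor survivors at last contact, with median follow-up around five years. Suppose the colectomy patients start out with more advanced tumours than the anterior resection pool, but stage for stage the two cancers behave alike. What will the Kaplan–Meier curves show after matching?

Before matching, the colectomy group should have worse survival because it contains more advanced tumours. If the cancers behave alike stage for stage, balancing stage removes that disadvantage. A misleading gap that survived a satisfactory balance table would have to come from something the table omits.

One candidate is the anastomosis, since only the colectomies include hand-sewn joins. Its plausible route to mortality is through leakage, but stapled and hand-sewn colonic joins have broadly similar leak rates. As a rough estimate, even three percentage points more leaks, each adding 20 points to five-year mortality, would shift survival by only 0.6 points. The uncertainty on the difference between these groups will be roughly six points either way. Joining method is also part of the operations being compared, so leaving it unmatched is reasonable.

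A second candidate is residual severity within a stage, such as more T4 or N2 disease among the stage III colectomies. If 40% of patients were stage III, a ten-point excess of high-risk disease within that stratum, carrying a 25-point survival penalty, would move the overall curve by about one point. That is also too small to change the reading.

Finally, matching needs spare controls to discard. If 540 is the number selected from a larger pool, there is no difficulty. If it is the entire pool, 1:2 matching without replacement would retain everyone and correct nothing, but the planned balance check would expose this, and 1:1 matching with a caliper would address it.

Once stage is balanced, the Kaplan–Meier curves should largely overlap, with a hazard ratio near 1 and probably a non-significant log-rank test. The gap closes mainly because the anterior resection curve moves down, as its matched patients have more advanced disease than the original pool. Some wandering beyond five years is expected as the numbers at risk fall.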